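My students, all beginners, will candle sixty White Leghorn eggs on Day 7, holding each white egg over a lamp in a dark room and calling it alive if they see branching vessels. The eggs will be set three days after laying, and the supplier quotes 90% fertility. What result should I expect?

Losses from storage should be negligible after only three days.

Your rule treats not seeing a thing as its absence, which misleads when the view is obstructed. In photographs of pigmented, spotted eggs, markings and image quality probably conceal vessels, so novices risk condemning live embryos and do better to consult the air-cell border.

Your class, though, will look directly through white shells, with neither markings nor a camera in the way. These are the textbook conditions for candling, and a week-old chick embryo's vessels are conspicuous.

Use the ordinary rule. Expect about 54 fertile eggs and, after a few early deaths, roughly fifty showing a dark embryo in a red web. Count blood rings as deaths, and clear eggs as infertile or very early losses.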